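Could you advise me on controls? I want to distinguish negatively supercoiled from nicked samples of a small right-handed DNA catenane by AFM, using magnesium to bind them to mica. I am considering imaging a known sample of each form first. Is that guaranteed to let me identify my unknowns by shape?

Make those controls by nicking half of one supercoiled stock and mock-treating the remainder. Purify them alike, confirm them by gel, image them identically and score them blind. Without them you risk swapping the states, because four-node Xer catenanes deposited with magnesium can appear more open when supercoiled and more bunched when nicked. Yours might too.

But no, success is not guaranteed, since the controls may show that shape cannot separate your forms. Trust the usual reading if the supercoiled control is clearly more compact. If it isn't, identify your unknowns by electrophoresis.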